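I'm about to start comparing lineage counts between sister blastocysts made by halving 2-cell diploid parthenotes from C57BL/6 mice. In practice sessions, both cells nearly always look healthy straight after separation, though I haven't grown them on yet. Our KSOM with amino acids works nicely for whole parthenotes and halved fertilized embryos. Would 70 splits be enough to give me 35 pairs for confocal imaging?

You can't tell yet. Halved parthenotes may largely fail in KSOM(aa) despite surviving separation, even when both your other groups thrive. Begin with SAGE 1-Step, a human IVF medium, and test it against another, such as GM501, on about 25 halved parthenotes apiece from shared activations. Evidence is thin and doesn't cover your strain, so count how often both sisters reach blastocyst by 72 hours. Take that fraction's lower confidence bound, multiply by pair survival and imaging recovery, and divide 35 by the result. That gives your number of splits.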